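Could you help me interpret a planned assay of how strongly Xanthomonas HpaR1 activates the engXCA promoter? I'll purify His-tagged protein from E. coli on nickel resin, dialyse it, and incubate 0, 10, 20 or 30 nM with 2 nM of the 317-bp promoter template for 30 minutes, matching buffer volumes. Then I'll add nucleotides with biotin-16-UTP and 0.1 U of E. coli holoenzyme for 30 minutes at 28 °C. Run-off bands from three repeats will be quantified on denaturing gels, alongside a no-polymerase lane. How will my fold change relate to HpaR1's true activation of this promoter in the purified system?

The run-off signal relative to 0 nM should track HpaR1's activation at each concentration, provided the bands are within the linear detection range.

Added protein could inflate that ratio by stabilising the polymerase on any template. However, 30 nM of a small regulator is roughly 0.5 µg/mL, about a hundredth or less of the usual amount of carrier protein, so an appreciable effect of that kind is unlikely. Matched buffer volumes cover salt and glycerol, and the no-polymerase lane, run with HpaR1, checks for co-purified polymerase.

Your fold change should therefore be a fair estimate of true activation of this promoter with E. coli holoenzyme under these conditions.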